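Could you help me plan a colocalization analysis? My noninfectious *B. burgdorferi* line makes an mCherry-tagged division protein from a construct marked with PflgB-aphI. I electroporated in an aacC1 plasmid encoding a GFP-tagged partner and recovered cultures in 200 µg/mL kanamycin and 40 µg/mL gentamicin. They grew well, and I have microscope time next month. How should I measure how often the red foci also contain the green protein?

Your red parent already carries PflgB-aphI, and you selected with only 40 µg/mL gentamicin. That cassette can lift the concentration needed to stop growth from around 20 to around 80 µg/mL. A red focus without green could simply belong to a cell that never received the plasmid.

Before imaging, thaw the red parent and test it in duplicate twofold gentamicin dilutions, alongside unmarked cells and a known aacC1 carrier. Look for motility after at least four days, then for yellowing of the medium several days later. The lowest dose that stays red without motile cells is the parent's minimum inhibitory concentration. You need your own value because the effect may vary between backgrounds.

Passage your candidates beside the parent in 200 µg/mL kanamycin and at least 80 µg/mL gentamicin, going higher if the titration requires it. True aacC1 carriers should tolerate several hundred µg/mL. Once the parent fails to grow, confirm the construct in surviving clones by PCR. Then score the fraction of red foci with green signal separately for each confirmed clone.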